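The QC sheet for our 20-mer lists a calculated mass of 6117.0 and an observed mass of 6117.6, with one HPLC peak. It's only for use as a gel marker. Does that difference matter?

No, that difference doesn't matter, and you can use the oligo as it is. A gap of 0.6 Da in 6117 is about 0.01%, which is within normal tolerance for routine oligo QC by electrospray or MALDI. Calibration and data processing easily account for it.

The synthesis problems that could affect a marker would give much larger differences:

- A missing or extra nucleotide changes the mass by about 290 to 330 Da.
- A missing or extra terminal phosphate changes it by 80 Da.
- A leftover trityl group adds about 302 Da.

Together with the single HPLC peak, your result is good evidence of clean, full-length material.

Dissolve it at 100 µM in TE or nuclease-free water and store aliquots at −20 °C. On a 15 to 20% denaturing polyacrylamide gel, 1 to 5 pmol is a sensible starting load with SYBR Gold. You'll need considerably more with ethidium, which stains short single strands poorly. Heat it in formamide loading buffer at 95 °C for about three minutes before loading.

If you need single-nucleotide sizing, match the marker's ends and label to those of your samples. Synthetic oligos normally have no 5′ phosphate, so yours may run slightly slower than a phosphorylated fragment of the same length.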